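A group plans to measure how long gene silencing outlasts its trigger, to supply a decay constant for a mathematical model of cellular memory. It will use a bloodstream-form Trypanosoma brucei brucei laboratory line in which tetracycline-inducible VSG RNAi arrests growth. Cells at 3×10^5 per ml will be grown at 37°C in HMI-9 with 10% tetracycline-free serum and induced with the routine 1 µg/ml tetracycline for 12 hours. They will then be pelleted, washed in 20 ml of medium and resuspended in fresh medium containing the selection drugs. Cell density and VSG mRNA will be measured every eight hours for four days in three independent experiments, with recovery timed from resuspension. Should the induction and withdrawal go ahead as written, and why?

Your decay constant will describe memory only if induction really stops at resuspension, so the first thing to weigh is leftover tetracycline. The tetracycline-free serum removes one source, and the selection drugs should not induce the system. That leaves carryover.

Assume that 50 µl remains with each pellet and that you finally resuspend in 10 ml. You would have 1,000 ng/ml × (0.05/20) × (0.05/10), or about 0.013 ng/ml. With 300 µl left over a loose pellet, you would have 1,000 × (0.3/20) × (0.3/10), or 0.45 ng/ml. These systems can respond around the ng/ml range, and your line's threshold is unstated, so the estimate doesn't clear a single wash. It also ignores drug released from the cells. Continued weak induction could look just like memory, and three experiments would reproduce the same bias.

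Crowding is less troubling. Assuming a six-hour doubling time, even unarrested cells reach only 3×10^5 × 4 = 1.2×10^6 per ml during induction, and routine dilution will handle later growth.

Could recovery instead come from cells that never arrested? Four days allows 96/6 = 16 doublings, or about 65,000-fold growth, so even one unresponsive cell in ten thousand could overtake a stalled culture. Both density and bulk VSG mRNA would then rebound without any silenced cell recovering. Selection drugs would not necessarily prevent this, since a cell can lose RNAi and keep its resistance.

I would keep the induction but change the withdrawal to three washes, with transfer to a fresh tube. As one precaution, put uninduced cells into cell-free medium taken from the washed culture a few hours after resuspension, and check that their VSG mRNA and growth stay normal. As the other, return some washed cells to tetracycline, and fit only recovery that clearly precedes any rebound there.

I am fairly confident this will remove meaningful carryover. I am less sure you will obtain a single decay constant, because some arrested cells may never resume division.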